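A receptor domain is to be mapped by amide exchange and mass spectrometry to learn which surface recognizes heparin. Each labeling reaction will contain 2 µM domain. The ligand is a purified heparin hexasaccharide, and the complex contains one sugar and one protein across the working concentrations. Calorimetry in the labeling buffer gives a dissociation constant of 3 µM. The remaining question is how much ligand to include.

Measured uptake averages over every protein state present. Long heparin can add crowded, multiprotein states that obscure the site and lose peptides, which motivates titrating from five proteins per chain, although experience with that is mixed. This hexasaccharide holds one protein, leaving only free and bound states.

The uptake difference therefore scales with bound fraction f, and ordinary saturation is right. Mass balance gives total ligand = f × protein + Kd × f/(1 − f). For 95% occupancy, use 1.9 + 57, or about 60 µM, during labeling. Confirm coverage and localized protection in a routine pilot.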